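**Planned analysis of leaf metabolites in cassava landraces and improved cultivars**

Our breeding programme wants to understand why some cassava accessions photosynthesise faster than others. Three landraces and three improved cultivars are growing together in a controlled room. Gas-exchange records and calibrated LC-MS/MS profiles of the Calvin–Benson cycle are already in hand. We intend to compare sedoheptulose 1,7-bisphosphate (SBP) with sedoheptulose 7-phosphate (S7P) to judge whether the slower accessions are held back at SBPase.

An SBP peak is produced by everything in a leaf extract that has the right retention time, mass and fragments. In cassava, perhaps only half of that material belongs to the running cycle. The rest stays unlabelled in ¹³CO₂ and could be sequestered SBP or another substance. Calibration counts it all, so an accession can look restricted at SBPase simply by holding more inert material. It is not known whether accessions differ in this respect, so each gets its own measurement.

First, we will expose leaves to ¹³CO₂ in humidified air, keeping CO₂ at ambient concentration and light and temperature at their growth settings. Unshaded freeze-clamp samples will span ten seconds to one hour, with unfed leaves as controls.

Second, we will record the full isotopologue distribution of every intermediate and remove the natural ¹³C contribution. For a compound with n carbons, enrichment is E = Σ(i × mᵢ)/n, with mᵢ denoting the proportion of molecules bearing i labelled atoms.

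Third, we will inspect the plateaus, expecting most intermediates to reach about three-quarters enrichment or more. Low values throughout will prompt a check of gas delivery and leaf photosynthesis. Where SBP keeps pace, we will retain its total. A lasting unlabelled portion beside well-labelled S7P, its product, marks signal from outside the cycle.

Fourth, we will take each active fraction as f ≈ 1 − m₀ at the plateau. It should roughly equal E divided by the enrichment of the well-labelled compounds. Accessions will be compared on (SBP × f_SBP)/(S7P × f_S7P). Uncorrected values will appear too, since the adjustment holds only if cycling molecules are all replaced and the others gain no label. Until then, our existing ratios count as unvalidated.

Fifth, we will confirm that harvest light was comparably limiting and express profiles per fresh weight, chlorophyll and protein, and as each metabolite's share of the carbon in all measured intermediates. Rescaling leaves SBP:S7P unchanged, so we will also drop SBP and accept only patterns seen in both versions.

Finally, any remaining difference will be described as a possible shift in enzyme balance. Calling SBPase limiting must await measurements of assimilation after its activity is altered.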